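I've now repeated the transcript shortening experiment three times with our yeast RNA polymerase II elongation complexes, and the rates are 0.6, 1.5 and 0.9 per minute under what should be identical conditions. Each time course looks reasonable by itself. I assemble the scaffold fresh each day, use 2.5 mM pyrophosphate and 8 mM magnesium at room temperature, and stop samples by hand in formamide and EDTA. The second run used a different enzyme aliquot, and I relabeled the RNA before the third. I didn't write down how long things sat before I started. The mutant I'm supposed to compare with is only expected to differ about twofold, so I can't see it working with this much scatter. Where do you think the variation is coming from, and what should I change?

My best bet is the unrecorded waiting time, though three runs with several changes can't prove it. I'd tackle these in order:

1. Complexes can backtrack or arrest while sitting, and premixed magnesium and pyrophosphate can precipitate. Fix the interval after assembly at, say, 10 minutes, and combine magnesium and pyrophosphate only at the start. Use one pH-adjusted pyrophosphate stock.
2. The second aliquot gave your fastest rate. Active enzyme concentration should mainly affect amplitude, but damage or contaminating TFIIS or pyrophosphatase could alter the rate. Use single-use aliquots from one pool and include a no-pyrophosphate control.
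3. Room temperature drifts, so use a block at 25 °C.
4. Relabeling can change the RNA-to-template ratio and leave unreactive free RNA. Use one batch, and refit your existing data with a floating endpoint, since forcing completion distorts rates.

Hand quenching is fine at these speeds, provided EDTA is in excess. Sample from 10 seconds to about 10 minutes.

To find the cause in one afternoon, assemble complexes with each aliquot and run duplicates after 10 and 60 minutes. If even the duplicates disagree, look at mixing and gel quantification.

Then run mutant and wild type side by side on three or four days and compare their ratio within each day. Shared daily variation largely cancels, so twofold should be detectable.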